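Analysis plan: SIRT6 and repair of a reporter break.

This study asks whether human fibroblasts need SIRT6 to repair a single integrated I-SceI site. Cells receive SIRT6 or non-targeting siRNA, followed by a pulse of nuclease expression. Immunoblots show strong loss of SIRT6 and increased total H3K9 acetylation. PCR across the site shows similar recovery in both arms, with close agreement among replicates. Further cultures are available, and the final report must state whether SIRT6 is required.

A quick verdict of "not required" would mistake depletion of the cell for depletion of the break. A small surviving pool can still load a single site, even while bulk acetylation rises. Close replicates cannot exclude this, because each may contain the same pool. Interpretation will therefore depend primarily on local occupancy and activity across the entire repair period.

Sampling. Material will be harvested before the pulse, at its end, and provisionally 4, 16, and 24 hours afterward. Final times will follow recruitment in identically transfected non-targeting cells, whose timing may differ from that of untreated cells. Every harvest will supply chromatin, immunoblot lysate, and repair DNA. Comparable cutting will be verified between arms.

Measurement. Chromatin immunoprecipitation will cover SIRT6, H3K9ac, total H3, and IgG, with antibodies held constant. One amplicon will lie next to the cut, where it detects both broken and intact molecules. A second will lie at a distant locus.

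Calculation. With all signals in percent input, each time point will yield:

Residual occupancy = (knockdown SIRT6 − knockdown IgG) / (control SIRT6 − control IgG).

The ratio will be omitted wherever the control is not clearly above background. Recruitment will be judged against uncut cells, and corrected H3K9ac will be normalized to H3.

Decision. SIRT6 will be called dispensable for this repair readout only if repair remains normal while occupancy stays near background and local acetylation stays elevated throughout. Reduced or delayed recruitment, especially with declining acetylation, will be reported as "repair unchanged at the depletion achieved, requirement unresolved." Missing occupancy data will receive the same wording. Either case will trigger a knockout or degron experiment with the same local measurements. Any secondary outcome will be judged separately, since it may be more sensitive to partial loss.

Limits. These measurements are semiquantitative, and no general depletion threshold is established. Detecting residual SIRT6 would not prove that it carried out repair.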